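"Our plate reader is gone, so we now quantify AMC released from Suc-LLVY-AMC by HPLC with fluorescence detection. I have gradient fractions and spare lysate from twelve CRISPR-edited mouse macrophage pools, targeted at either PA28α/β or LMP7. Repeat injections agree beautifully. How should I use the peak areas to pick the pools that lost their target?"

Pick them by blotting all twelve lysates for PA28 and LMP7. HPLC measures the same cleavage reaction, and precision cannot make that reaction specific for either protein. A pool lacking PA28 may give nearly normal areas, while LMP7 removal has been linked to lower, unchanged and higher activity, for unknown reasons.

With such mixed results between laboratories, your system could behave differently. Process confirmed knockouts of each target alongside wild-type cells, through to injection. Use areas as supporting evidence only if those controls separate beyond the variation between independent preparations.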